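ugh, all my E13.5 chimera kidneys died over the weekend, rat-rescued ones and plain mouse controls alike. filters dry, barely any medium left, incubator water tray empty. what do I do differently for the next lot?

That's a rotten way to lose them. They almost certainly dried out, and with the controls dead too, there's no reason to blame the rescue.

1. Refill the tray with sterile water and let the incubator recover overnight. Check temperature and CO2, since some sensors misread in dry air. If the tray emptied unusually fast, inspect the door seal.
2. Give the cultures their own humidity by filling spare wells with sterile PBS and keeping the plate in a loosely lidded humid box, away from the fan.
3. Keep medium touching the whole underside of the filter, usually 1 to 1.5 mL for a six-well insert. Don't submerge the kidneys to compensate, as they grow best at the air interface.
4. Change medium every 48 hours. Feed and fill the tray late on Friday, and arrange one weekend check.
5. Before risking more chimeras, leave a medium-only plate in for three days, weighing it before and after. If it loses more than about 5% of its liquid, improve the humidity or borrow another incubator.

If you can, time the next dissection for a Monday or Tuesday. And keep any leftover tissue or early images from this lot, since they can still give you genotypes, donor contribution and initial rudiment size.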